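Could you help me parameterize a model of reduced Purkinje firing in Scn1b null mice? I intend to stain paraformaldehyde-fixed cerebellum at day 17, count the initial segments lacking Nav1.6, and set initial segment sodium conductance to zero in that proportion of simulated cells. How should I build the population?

A negative segment is one where your particular stain showed nothing. With glyoxal and a suitable antibody, nearly all segments are positive in nulls and wild types alike, so your model could silence segments that contain Nav1.6.

First run both fixatives with your antibody and another, starting with glyoxal plus the latter. Blindly measure fraction and unsaturated intensity in three or more mice per genotype, using one landmark.

Null cells have reduced transient and resurgent currents despite normal positive fractions. Drop the zero-conductance subgroup, and fit your conductances to recorded sodium currents.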